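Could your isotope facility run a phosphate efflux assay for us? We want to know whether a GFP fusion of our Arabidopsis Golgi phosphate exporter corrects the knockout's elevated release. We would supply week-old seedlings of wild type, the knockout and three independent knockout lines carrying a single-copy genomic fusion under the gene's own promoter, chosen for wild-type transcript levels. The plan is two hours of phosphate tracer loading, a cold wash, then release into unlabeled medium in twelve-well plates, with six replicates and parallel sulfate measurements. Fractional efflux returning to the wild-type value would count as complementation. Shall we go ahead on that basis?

The fusion lines are meant to differ from the knockout only in having a tagged exporter, but transformation also introduces an insertion site and a particular expression level. Three independent lines make a shared insertion artifact unlikely. A single genomic copy under the native promoter, selected for wild-type transcript levels, also limits the risk that overproduction will disguise a poorly functioning protein. Protein abundance could still differ, but that would matter for a claim about activity per molecule, which is not being made.

Seedlings of the different genotypes may vary in size or take up different amounts of tracer in two hours. Raw released counts would reflect both, whereas fractional efflux scales release to the amount loaded. Tracer might also be distributed differently among cytosol, Golgi and vacuole, or be recaptured at different rates. These effects could complicate assigning the elevated release to one transport step. However, insofar as they follow from loss of the exporter, they belong to the phenotype that a working fusion should reverse, and so do not undermine a complementation test.

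Surface and cell-wall tracer could inflate early release, but the cold wash addresses this and is applied to every genotype. A more fragile knockout might leak after chilling or transfer, making damage look like phosphate export. The parallel sulfate measurements cover that possibility, since general leakiness should affect both anions.

Finally, a wild-type value in the fusion lines would mean little if the assay could not distinguish wild type from mutant. Both are included under identical conditions with six replicates, so the experiment itself supplies the size of the defect and the scatter against which its correction is judged. Agreement of the three lines with wild type, alongside a knockout that remains elevated, would be difficult to explain except by a functional fusion.

The comparison supports the proposed criterion for complementation of the release phenotype, and the assay should go ahead as designed.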